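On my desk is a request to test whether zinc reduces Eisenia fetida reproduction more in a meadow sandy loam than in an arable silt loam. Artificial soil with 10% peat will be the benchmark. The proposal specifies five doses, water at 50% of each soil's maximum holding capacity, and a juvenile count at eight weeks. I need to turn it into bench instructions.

That 50% will give different suctions, potentially leaving water much less available in the field soils. I want all three at pF 1.6 (−40 hPa) instead. From each packed soil's retention curve, I will take the volumetric water content there, multiply by water density and divide by dry bulk density to get water per gram of dry soil. I expect about 55% of capacity for the benchmark and possibly 65–80% for the loams. That moisture supports valid controls, though I cannot promise more juveniles. I will write those three targets into the instructions.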